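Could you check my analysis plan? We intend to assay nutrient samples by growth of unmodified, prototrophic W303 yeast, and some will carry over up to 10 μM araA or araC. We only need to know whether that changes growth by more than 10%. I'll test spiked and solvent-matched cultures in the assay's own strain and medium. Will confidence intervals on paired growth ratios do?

Solvent toxicity is the familiar concern, but your matched cultures account for it. Less obviously, these compounds work only after metabolism, so a cell can appear indifferent just because it never switches them on. Yeast on defined medium lacking thiamine, adenine, uracil and leucine admits both but adds the first phosphate poorly, which is why human adenosine kinase plus deoxycytidine kinase can sensitise it.

Poor activation may well protect your cultures too. It would mislead you, however, only if you drew conclusions about their replication machinery or about other cells. You are asking whether this very strain grows normally in this very assay, and protection for any reason counts. Keep the strain, calculate the ratios from independent cultures, and accept the carry-over if each drug's interval lies between 0.90 and 1.10.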